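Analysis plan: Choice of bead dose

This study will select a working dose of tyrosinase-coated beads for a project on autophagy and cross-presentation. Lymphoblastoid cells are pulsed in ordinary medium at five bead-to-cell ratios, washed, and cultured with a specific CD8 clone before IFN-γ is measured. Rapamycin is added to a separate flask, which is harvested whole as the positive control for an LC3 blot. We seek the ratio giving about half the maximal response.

An ordinary dose-response analysis will be used. General suppression by rapamycin is a concern when treated presenting cells meet T cells, even after washing. Here the drug reaches only the blot control, so there is no drug effect in the coculture to separate out with matched peptide. We will subtract the no-bead background, fit IFN-γ against log bead ratio for each independent experiment, and verify that the curve reaches a plateau. The geometric mean of the half-maximal ratios, reported with its 95% confidence interval, will be the working dose.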